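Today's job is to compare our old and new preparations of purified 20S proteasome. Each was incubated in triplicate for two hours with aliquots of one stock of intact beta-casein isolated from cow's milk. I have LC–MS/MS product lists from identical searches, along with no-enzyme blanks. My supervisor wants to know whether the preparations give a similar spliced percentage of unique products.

Could the substrate create a false difference? It could if I were comparing synthetic peptides of unequal length, because shorter ones give proportionally more end-containing products, which are more often spliced. Synthesis errors could also pass for splicing after digestion. Here, though, both enzymes received the same intact milk protein. Length and ends are identical, and nothing came off a synthesizer.

The ordinary comparison will do. I'll subtract the blanks, calculate the spliced percentage for each digest, and judge the difference between preparations against the scatter among replicates.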